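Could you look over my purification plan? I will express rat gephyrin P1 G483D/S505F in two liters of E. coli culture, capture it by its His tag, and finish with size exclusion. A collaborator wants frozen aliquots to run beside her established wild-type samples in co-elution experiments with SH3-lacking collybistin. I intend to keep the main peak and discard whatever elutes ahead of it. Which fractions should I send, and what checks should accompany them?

Send the main trimer peak, just as you propose. Fraction choice needs extra thought with wild-type gephyrin, whose trimers give no detectable collybistin complex without lipid, while its higher oligomers do. Your construct carries G483D/S505F, which blocks E-domain dimerization and forms no higher oligomers. There is no such pool for you to lose.

1. Equilibrate the preparative column in the cold with your collaborator's usual protein buffer, so that her samples and yours will match.
2. Spin the affinity eluate to remove particles, and load a volume within the column's recommended limit.
3. Collect small fractions and locate the trimer peak. Wild-type trimers run at an apparent mass of about 315 kDa, which is a useful landmark.
4. Run fractions from across the peak on an SDS gel. Pool those with clean, full-length protein, leaving out early material and any tail containing fragments.
5. Concentrate gently, measure the concentration, and rerun a small sample to confirm that it still gives a single peak. Each binding reaction takes 1.5 nmol of gephyrin in a final 90 µL, so leave enough room for the other components.
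6. Flash-freeze single-use aliquots, and check one after thawing. Send the chromatogram, gel image and concentration with the tubes.

Your collaborator can then mix 1.5 nmol of the variant with 1.5 nmol of collybistin, keep it on ice for 30 minutes, and run it on Superose 6 at 4°C beside each protein alone. She should expect no complex. This variant also fails to assemble with brain lipids, so separate peaks are the correct result and need no troubleshooting. If she includes Folch lipids to match her wild-type runs, they belong in the single-protein controls too, because they move collybistin's peak.

Go ahead with the ordinary purification, and ship the pooled trimers as her non-assembling control.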